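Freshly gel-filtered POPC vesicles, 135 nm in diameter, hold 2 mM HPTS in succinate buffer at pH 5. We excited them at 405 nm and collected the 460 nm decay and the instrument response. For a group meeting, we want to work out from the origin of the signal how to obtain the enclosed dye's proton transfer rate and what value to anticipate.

Emission adds across populations, so the initial transfer rate is k = (1 − f)k_free + f·k_membrane, where f is the membrane-associated signal fraction. Volume arguments make f tiny, predicting 9 ns⁻¹. Yet inner-leaflet lipid greatly outnumbers dye, so weak association could make f substantial. Start near 5 ns⁻¹ and fit the early decay with k floating, including the instrument response. External dye drives f toward zero, hiding the slowdown, so measure promptly. Evidence is sparse and binding inferred, so check anisotropy. Surface proton transfer still requires a tethered probe.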